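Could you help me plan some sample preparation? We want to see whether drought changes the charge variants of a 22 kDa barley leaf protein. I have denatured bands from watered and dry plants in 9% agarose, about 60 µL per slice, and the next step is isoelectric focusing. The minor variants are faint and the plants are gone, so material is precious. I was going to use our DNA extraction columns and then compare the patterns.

Your faint variants could vanish with the standard DNA routine, since much of the protein apparently remains on the silica. Protect them by having 1% DTT present before any heating. The DTT in your focusing buffer arrives too late to do this job.

First, practice on a known amount of expendable protein, with and without the early DTT, and compare band strengths with the input. The benefit has not been measured precisely.

Then cover each real slice with 600 µL of 7.5 M NaI and 240 µL of 3.75 M NaCl (5 M and 1 M final), and add 9 mg of fresh DTT. Go slightly below pH 5, a minor help at 22 kDa. Melt as briefly as possible, bind in portions, and rinse with absolute ethanol.

SDS elutes better but disturbs focusing, so use 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5. Treat both groups identically, and interpret small differences cautiously, because the recovery leans slightly toward acidic proteins.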